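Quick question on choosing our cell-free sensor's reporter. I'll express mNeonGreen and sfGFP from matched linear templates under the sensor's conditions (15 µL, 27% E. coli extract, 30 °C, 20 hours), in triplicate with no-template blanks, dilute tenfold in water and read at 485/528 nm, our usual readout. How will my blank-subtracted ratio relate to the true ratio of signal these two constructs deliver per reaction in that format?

The quantity wanted is the signal each construct delivers per reaction under the sensor's own conditions, so a discrepancy requires something that distorts the measurement differently for the two reporters.

One possibility is that the extract makes more of one protein, so that it appears brighter through yield alone. Yields could easily differ, but expression, folding and maturation all belong to the signal being compared. They would confound a claim about brightness per molecule, which is not needed here. Likewise, 485 nm excitation suits sfGFP better than mNeonGreen, whose peak lies near 506 nm, but the sensor will use those same settings.

Dilution in water could matter if it lowered the pH enough to quench one protein preferentially. That would require a fall towards pH 6, whereas a tenfold dilution of a typical reaction retains several millimolar buffer and should stay near its endpoint pH. Both folded proteins are stable, and any small effect is also part of the usual readout. Dilution also reduces inner-filter effects, while the no-template blanks account for extract autofluorescence.

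The blank-subtracted ratio should therefore match the true ratio of delivered signal within ordinary pipetting and reaction scatter, provided both are read at the same gain and within the detector's linear range. It is a sound basis for choosing the reporter for this extract, 20-hour endpoint and 485/528 nm readout.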